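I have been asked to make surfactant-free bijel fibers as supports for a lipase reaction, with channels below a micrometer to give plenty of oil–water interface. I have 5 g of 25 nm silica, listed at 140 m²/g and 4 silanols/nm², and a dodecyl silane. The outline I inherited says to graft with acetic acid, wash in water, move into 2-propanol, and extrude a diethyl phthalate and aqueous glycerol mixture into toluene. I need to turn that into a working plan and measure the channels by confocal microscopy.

Domain size depends strongly on the pH of the last water the particles were in, because its effect on their charge survives transfer into alcohol. Three washes will leave mine near pH 3, where I should expect channels roughly ten times wider than at pH 7–8. I might have guessed that weakly charged particles would adsorb faster and jam a finer network, but that predicts the wrong direction. Contact angles change too little to warn me.

1. I will calculate moles of silane as target fraction × silica mass × specific area × silanol density / Avogadro's number, converting m² to nm². That gives 0.12 mmol/g for 13% and 0.16 mmol/g for 17%.
2. I will graft half the silica at each level in ethanol, water and acetic acid at 70 °C, then centrifuge and redisperse in water three times.
3. The step that matters most comes next. I will split each batch and add 0.1 M NaOH until the meter reads 7 in one portion and 8 in the other, since the best pH depends on grafting. I must not overshoot, as silica dissolves above pH 10.
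4. I will centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt%. The particles should stay near primary size, with somewhat more negative mobility than an unadjusted aliquot.
5. I will extrude into toluene a near-critical precursor with 16 wt% particles, using about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume.
6. I will measure pores from center to edge, since a fine rim can conceal a coarse core. Plain hexane can break up the fibers, so imaging samples alone go into hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide.

My likeliest candidates are 13% at pH 8 and 17% at pH 7. The mechanism is unproven, so I will not assume that more charge always helps, and I will repeat the grid if the lipase needs another oil.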